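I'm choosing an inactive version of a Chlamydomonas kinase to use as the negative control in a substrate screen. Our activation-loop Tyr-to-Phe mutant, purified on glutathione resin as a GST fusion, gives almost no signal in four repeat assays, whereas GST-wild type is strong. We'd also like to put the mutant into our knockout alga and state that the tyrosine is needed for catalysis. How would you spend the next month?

Remake the mutant with a second tag before you rely on it. Prepare MBP and GST versions in parallel, together with wild type and a conventional kinase-dead control, such as a catalytic aspartate mutant, in both vectors. A mild loop substitution can nearly silence a GST fusion yet leave the MBP fusion working. Healthy GST-wild type cannot exclude this, since the tag may affect only the mutant, and your four repeats all tested the same construct.

Next, split each preparation, cut the tag off one half and separate it away. This is a sensible though unvalidated safeguard, as the released kinase may keep the fold and phosphates it acquired during expression.

Run all formats at one molar kinase concentration, following both autophosphorylation and substrate labelling while product still rises linearly. Score each format against its own controls:

Relative activity = (mutant rate − dead rate) / (wild-type rate − dead rate).

Use independent purifications to judge whether gaps between formats exceed normal variation. Values consistently near zero support a requirement in vitro, while consistently retained activity means phenylalanine is tolerated. If the formats disagree, describe the effect as construct-dependent and look at aggregation, stability and loop phosphorylation. Measure that phosphorylation directly, because aspartate or glutamate replacements may only add another dead protein. Don't pick a favourite tag. The evidence for this problem is sparse and does not tell us which one resembles the native enzyme.

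Meanwhile, start transforming the knockout with mutant and wild type under the native promoter, and compare lines with similar protein levels. Failure to rescue would show a biological need for the residue, which could be regulatory.

For the screen, use the conventional dead control. For now, describe your tyrosine mutant provisionally as "nearly inactive as a GST fusion".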